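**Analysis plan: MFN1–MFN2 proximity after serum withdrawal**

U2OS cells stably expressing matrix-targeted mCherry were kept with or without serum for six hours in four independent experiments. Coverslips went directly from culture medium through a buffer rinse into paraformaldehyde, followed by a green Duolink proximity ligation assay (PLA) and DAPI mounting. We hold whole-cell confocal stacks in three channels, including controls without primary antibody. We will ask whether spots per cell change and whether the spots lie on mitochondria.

PLA counts can fall when living cells are loaded with MitoTracker Red CM-H2XRos before fixation, and experiments using that dye therefore call for separate, unstained counting coverslips. Our mitochondria are marked by expressed mCherry, and the cells were fixed without any dye loading. That source of loss is absent, so we will take number, position and mitochondrial content from the same stacks.

We will make maximum projections of the green channel and apply a single threshold chosen from the antibody-omission controls. Spots per cell will equal total spots divided by nuclei. Each independent experiment will contribute one mean per condition, and we will report the paired difference with its confidence interval.

Position will be assessed against mCherry in individual optical planes, because projection can merge objects at different depths. We will also segment the mCherry signal to obtain mitochondrial volume per cell. If serum withdrawal changes that volume, we will present mean spots divided by mean volume alongside the counts per cell. No additional coverslips are required.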